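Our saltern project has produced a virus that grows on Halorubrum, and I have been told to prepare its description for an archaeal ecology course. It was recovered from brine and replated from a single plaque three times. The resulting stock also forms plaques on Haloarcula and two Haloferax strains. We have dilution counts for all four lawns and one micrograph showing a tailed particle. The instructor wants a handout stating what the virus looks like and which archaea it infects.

The handout would assume that the particle in the picture made the plaques on all four lawns, and nothing yet shows that. As with bacterial phages, serial picking may carry two unrelated viruses along. The stock would then infect the hosts of both, and our picture might show either one. I don't know how likely this is for brine viruses, but I can check.

The most informative step is to sequence the stock used for those counts. I will assemble without a reference and examine all well-covered contigs, including ones with no database match. Reads across odd junctions will help separate real genomes from assembly mistakes, and positions with mixed bases may expose close relatives.

I also need many more micrographs, prepared with enough salt to keep particles intact. I will record head diameters and entire tail lengths, then look for separate populations before calculating means. A shortened sheath does not count as another virus.

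With two genomes and two tailed populations, I can look for each tape measure gene and test whether gene 1 / gene 2 is close to tail 1 / tail 2. That gives only a tentative assignment, and only if the tails differ by much more than their spread. Many archaeal viruses lack tails, and the ratio says nothing about those.

To learn which virus grows where, I will design PCR primers unique to each genome and test plaques from all four hosts. Uninfected lawn will show whether the host itself supplies the signal. I will confirm the archaeal identities too, as a partial 16S sequence may leave the genus ambiguous. If two viruses turn up, I will try isolating them on different hosts, check the resulting stocks and repeat the counts.

Finding a single genome and particle type, with that genome in plaques on every lawn, would justify describing one virus, though it cannot exclude very rare passengers. If class starts first, the handout will list the hosts of the stock and state that its purity is unconfirmed.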